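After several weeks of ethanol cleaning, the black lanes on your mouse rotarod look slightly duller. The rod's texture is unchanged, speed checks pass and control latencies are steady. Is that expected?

Yes, slight dulling is common on black plastic that is wiped regularly with ethanol, and it is almost certainly cosmetic. With the rod's grip unchanged, the speed correct and your controls steady, you can carry on testing and trust the data you have.

Wipe a patch with warm water and a drop of mild detergent, then dry it. If the shine returns, it was just a film of residue. If not, the finish has worn a little, which needs no repair. Avoid polish, since it adds odor and can make the rod slippery.

Check the manual's cleaning advice, because lane dividers are sometimes acrylic, which can develop fine cracks with repeated alcohol exposure. If yours are, use dilute detergent or an alcohol-free disinfectant approved by your facility, ideally switching between cohorts so the smell stays constant within an experiment. Otherwise, keep using 70% ethanol on a cloth and let it dry between mice. Parts only need replacing if they crack or turn tacky.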